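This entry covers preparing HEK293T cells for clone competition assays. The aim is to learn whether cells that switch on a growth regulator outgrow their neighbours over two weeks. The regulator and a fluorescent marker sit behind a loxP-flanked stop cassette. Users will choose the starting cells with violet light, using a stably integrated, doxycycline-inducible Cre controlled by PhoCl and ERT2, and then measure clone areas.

1. Build Cre-PhoCl-ERT2-ERT2 with full-length Cre and a free N-terminus. One cleavage removes both anchors, and the design works in these cells. Flanking Cre with PhoCl and ERT2 can give photoconversion without recombination, leaving no clones to measure.
2. Sort for low expressers before introducing the stop cassette, because this design recombines somewhat in darkness, starting clones you never chose.
3. Try 2 and 10 nM doxycycline with and without light, since reducing expression lowers both leak and intended switching.
4. Run the competition at the lowest dose that provides enough light-induced clones.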